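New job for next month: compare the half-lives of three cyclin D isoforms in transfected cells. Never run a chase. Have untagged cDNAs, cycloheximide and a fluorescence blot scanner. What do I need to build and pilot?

Build all three in the same vector with the same Kozak sequence and a single small tag, such as HA, so one antibody detects them equally. I'd tag the N terminus, because C-terminal phosphorylation controls degradation, and check one against its untagged version. Cyclin D1 T286A makes a useful stabilized control. Untagged proteins also work with good isoform antibodies, provided endogenous signal is low.

Pilot the DNA dose first, trying 50, 150 and 500 ng per 12-well well, topped up with empty vector. Use the lowest comfortably detectable dose, since overexpression can saturate degradation. Run a lysate dilution series to establish the linear range. A faint isoform isn't necessarily unstable, because one vector can express related coding sequences very unequally. If one is too faint to chase, try all three in a vector with a different 5′ untranslated region, then pick constructs and doses that give similar starting levels.

For the chase, transfect one dish per isoform and split it into wells so every time point shares a transfection. The next day, add 50 µg/mL cycloheximide and harvest at 0, 15, 30, 60, 120 and 240 minutes, lysing directly in SDS buffer. Expect roughly half an hour for D1, possibly longer when overexpressed. Include vehicle and cycloheximide plus 10 µM MG132 at the final time, and blot endogenous c-Myc to confirm the drug worked.

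Normalize to total protein stain, then to time zero, and fit an exponential decay for each of three independent experiments. If an isoform barely falls by four hours, consider a tetracycline shutoff or pulse-chase, because prolonged cycloheximide stresses cells.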